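If injected vancomycin changes a rat's blood metabolites much as oral vancomycin does, you might conclude that gut bacteria are irrelevant, since injection supposedly spares them. But some injected drug may reach the intestine in bile. Subtract the injected group, and you risk subtracting the bacterial effect itself. Any reference that shares the activity under study makes that activity look smaller.

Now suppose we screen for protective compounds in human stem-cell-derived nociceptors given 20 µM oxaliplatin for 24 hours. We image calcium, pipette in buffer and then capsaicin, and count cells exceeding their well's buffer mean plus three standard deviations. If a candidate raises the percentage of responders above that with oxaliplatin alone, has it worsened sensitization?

Our reference is also an intervention, and whatever it evokes is charged against the result. Buffer corresponds to the injection, although here we know why it acts: oxaliplatin can make neurons respond to moving liquid. Their signals lift the cutoff and hide capsaicin responders. A compound that calmed this mechanical sensitivity would lower the cutoff and uncover them, so we could discard a helpful drug as harmful.

Before judging it, pool untreated buffer responses and fix a ceiling above their noise but below clear capsaicin signals. Recount each well using its buffer mean plus three standard deviations or that ceiling, whichever is lower. Then report separately how many cells cross the ceiling with buffer alone, with and without the candidate.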